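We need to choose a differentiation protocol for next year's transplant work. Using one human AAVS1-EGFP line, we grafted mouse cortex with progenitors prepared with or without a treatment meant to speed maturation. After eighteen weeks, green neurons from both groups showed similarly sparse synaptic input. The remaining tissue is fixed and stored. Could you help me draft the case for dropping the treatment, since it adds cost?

Hold that decision until you know which neurons you sampled. Differentiating neurons can silence EGFP even at AAVS1, so a successful treatment could have hidden its most connected cells. Evidence for this bias is limited, but your stored tissue offers a check.

In both groups, select STEM121-positive, NeuN-positive cells blind to EGFP. Then count, per mouse, the fraction with native fluorescence sufficient for patching. If nearly all qualify, your comparison stands. Otherwise, record from dye-filled dark cells in fresh grafts, confirm that they are human neurons, and weight the visible and invisible results by their abundance before choosing.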